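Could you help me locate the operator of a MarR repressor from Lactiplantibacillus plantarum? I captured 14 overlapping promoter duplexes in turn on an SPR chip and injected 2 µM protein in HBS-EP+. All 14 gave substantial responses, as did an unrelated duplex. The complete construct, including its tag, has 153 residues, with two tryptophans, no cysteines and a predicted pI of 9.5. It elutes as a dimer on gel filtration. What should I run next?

Lower the protein concentration first. At 2 µM, a basic protein can bind DNA regardless of sequence and obscure its preferred site.

When a MarR protein has even one cysteine per monomer, binding to every probe calls for an oxidation test with 1 mM DTT before any dilution, because disulfides may join dimers into heavy multimers. Your construct has no cysteine and cannot form those links, so ordinary optimization without reductant is appropriate.

1. Keep HBS-EP+ for running and dilution: 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20.
2. Inject 10, 100 and 1,000 nM protein over the tiles and the unrelated duplex. Keep the whole range, since occupancy at concentration C is C/(C + KD), and a weak operator could be almost empty at the lowest dose.
3. Subtract the reference channel and read each response late in the injection.
4. Calculate the capacity for one dimer as Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Compare tiles using 100 × response/Rmax. Values far above 100% suggest that several dimers are accumulating on a probe.
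5. If the unrelated duplex still binds appreciably, raise NaCl in steps toward 300 mM or add nonspecific competitor DNA to the sample. Change one thing at a time, since salt can weaken operator binding too.
6. If background persists, inspect the raw reference trace for binding to the surface, and look for aggregates by mass photometry.
7. Once a few tiles stand clear of the control, shorten them from each end and align the segments that retain binding. Their shared region defines the operator.

Your present screen does not show that the repressor lacks sequence preference. Judge that from the titration.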